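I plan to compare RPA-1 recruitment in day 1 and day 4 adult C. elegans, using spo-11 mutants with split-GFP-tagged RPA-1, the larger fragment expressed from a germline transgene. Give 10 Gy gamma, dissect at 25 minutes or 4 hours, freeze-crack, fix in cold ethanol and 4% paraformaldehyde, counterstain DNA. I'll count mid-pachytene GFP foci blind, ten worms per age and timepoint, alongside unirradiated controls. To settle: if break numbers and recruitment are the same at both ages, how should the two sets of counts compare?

Your readout depends on both RPA-1 reaching a break and enough of it carrying complemented GFP to be seen, so the first thing I'd consider is whether the larger fragment becomes scarcer with age. If it did, dim foci could drop below detection despite normal recruitment. However, you are counting foci, each containing many RPA molecules, so a modest loss of brightness should cost few counts. The fragment would have to become limiting enough to push a substantial share of foci into the background. Day 4 germlines are still transcriptionally active, complementation is essentially irreversible, and germline transgene silencing is mainly a property of the line, passed between generations. A large fall over three adult days is possible, but nothing here makes it likely. You can check in the same images by comparing diffuse nuclear GFP in unirradiated worms at identical settings.

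The other risk is that older germlines move nuclei along more slowly as sperm run out, so the nuclei scored might have been at different stages when irradiated. At roughly one cell row per hour or less, movement is negligible at 25 minutes and only a few rows at 4 hours. That is small against the length of pachytene, provided you identify the middle of that stage by nuclear morphology and relative position in each gonad.

With equal breaks and recruitment, I'd expect about the same number of foci per nucleus at both ages, a day 4/day 1 ratio near one after subtracting each age's unirradiated background. That background should be low without SPO-11. The 25-minute comparison is the more direct test of recruitment. The 4-hour counts should also match if RPA-1 is replaced by RAD-51 and cleared at similar rates, though they needn't equal the early counts. A clear deficit at day 4, with comparable nuclear GFP, would point to a real change in break processing or recruitment.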